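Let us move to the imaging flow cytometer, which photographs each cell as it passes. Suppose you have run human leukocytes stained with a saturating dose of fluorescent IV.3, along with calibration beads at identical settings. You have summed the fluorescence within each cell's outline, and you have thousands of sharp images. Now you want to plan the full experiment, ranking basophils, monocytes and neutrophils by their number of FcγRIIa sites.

Put unlabeled, aglycosylated 2B6 into every sample before the IV.3 goes in. This antibody covers FcγRIIb, a close relative that IV.3 also binds at saturation. A camera cannot tell which receptor is holding the dye, and neither Fc block nor background subtraction solves that.

Your ranking is at risk because the error is uneven. Monocytes and neutrophils have far more IIa than IIb and should change little. Basophils have roughly ten times more IIb than IIa, so binding just a tenth of it would double their count. Using less IV.3 merely leaves IIa uncounted.

Keep the cells on ice with azide, and add an Fc block that you have confirmed preserves detection. Give them 2B6, the N297Q variant, at 10 µg/mL for about 15 minutes. Leave it in while you stain for about 20 minutes, then wash cold, calibrate and report antibody-binding sites.

Laboratories disagree somewhat about this effect, so look at your own images with and without 2B6. B cells should go nearly dark while monocytes stay bright. If the B cells still glow, raise the 2B6 dose.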